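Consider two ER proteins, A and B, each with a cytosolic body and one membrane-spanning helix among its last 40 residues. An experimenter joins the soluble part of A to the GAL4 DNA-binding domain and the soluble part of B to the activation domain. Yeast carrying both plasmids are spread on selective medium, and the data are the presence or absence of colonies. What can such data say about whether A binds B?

A hasty reading would turn a blank plate into "A does not bind B." Work backward from a colony to see the error.

Growth requires that the fusions are expressed, associate and reach the reporter genes. Cutting off the helix is meant to secure the last condition. However, association may depend on that region, either as a contact or as a means of alignment, so the cut can destroy the second condition. Nor is it always needed for the last, because anchored fusions can activate reporters by a route still unknown.

It follows that the primary constructs should run to the native stop codon, with GAL4 fused N-terminally and each protein serving as bait and prey. Since the evidence is too limited to predict any given pair, also build versions ending before the helix. Test neither, either and both truncated under histidine and adenine selection.

Retaining helices permits nonspecific association, so add an unrelated anchored ER protein to the empty-vector controls. If those are negative and expressed truncations lose the signal, you can infer anchor dependence, though not helix-to-helix contact.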